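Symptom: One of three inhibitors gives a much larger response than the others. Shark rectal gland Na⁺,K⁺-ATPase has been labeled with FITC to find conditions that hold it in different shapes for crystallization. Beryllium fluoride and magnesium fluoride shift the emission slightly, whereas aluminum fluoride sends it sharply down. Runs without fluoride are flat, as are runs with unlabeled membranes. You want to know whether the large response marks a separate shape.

Do not assign a shape from that drop. Aluminum fluoride can quench FITC nonspecifically, and both controls miss this because neither brings dye and complex together.

Set that trace aside and examine the aluminum state structurally. In buffer free of sodium and potassium, form true E2P with 5 mM MgCl₂ and 5 mM phosphate. Compare the sign and percentage size of the beryllium and magnesium fluoride responses with this reference.

The evidence comes from the gastric pump, so test your own system by adding each complete mixture to free dye and denatured labeled membranes, watching pH. Any response indicates interference.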